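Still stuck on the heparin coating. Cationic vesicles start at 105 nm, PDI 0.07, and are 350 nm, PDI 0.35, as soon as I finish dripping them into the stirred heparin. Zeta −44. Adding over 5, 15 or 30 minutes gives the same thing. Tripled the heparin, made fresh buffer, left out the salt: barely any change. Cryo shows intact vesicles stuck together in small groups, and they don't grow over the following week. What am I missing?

Probably all three additions are too slow. Early vesicles turn negative and likely bind the positive ones arriving later, even in excess heparin, then overcharging stabilizes the clusters.

1. Inject all the vesicles into vigorously stirred excess heparin within a few seconds, so they reverse charge together. The gain varies by system, so compare size and PDI with a dripped batch.

2. Dilute the vesicle feed fivefold and twentyfold, keeping the heparin bath concentration unchanged, to reduce bridging between neighbors.

3. Mix faster by combining dilute vesicles and excess heparin 1:1 through a narrow T-mixer at about 10 to 20 mL/min.

4. If clusters persist, try less heparin, since more is not always better, or low molecular weight heparin, which bridges less. Or include 2 to 3 mol% PEG-lipid and check that heparin still binds.

Aim for roughly 115 to 140 nm. Start with fresh vesicles, since existing clusters rarely separate, and reconcentrate by gentle ultrafiltration rather than pelleting.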